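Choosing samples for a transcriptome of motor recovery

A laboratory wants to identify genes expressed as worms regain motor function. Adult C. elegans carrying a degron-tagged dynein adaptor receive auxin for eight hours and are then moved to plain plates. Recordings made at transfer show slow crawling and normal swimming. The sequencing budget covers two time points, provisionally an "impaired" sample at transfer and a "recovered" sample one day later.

A gene list built on those labels could attribute to recovery changes that accompany a new defect. Behaviours can outlast a protein by many hours, each by a different margin, and the protein can stay low for days without auxin. Swimming may therefore be failing just as crawling returns.

Run a behavioural pilot before collecting RNA. Most importantly, find when each behaviour declines under continuous auxin, sampling from about 1 to 24 hours. Use adults, since the order can differ in larvae, and stagger starts so that ages match at testing.

Next, follow the adaptor's abundance after the eight-hour pulse. If the whole period of low protein, including washout, exceeds the delay for swimming, anticipate a late decline. Check by scoring both behaviours at transfer and 24 and 48 hours later against age-matched controls. Compare untreated tagged worms with and without TIR1 to detect leaky degradation.

Choose the shortest pulse that slows crawling, confirm its recovery course, and label samples by the measured state of each behaviour. There may be no time at which the whole animal counts as recovered.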